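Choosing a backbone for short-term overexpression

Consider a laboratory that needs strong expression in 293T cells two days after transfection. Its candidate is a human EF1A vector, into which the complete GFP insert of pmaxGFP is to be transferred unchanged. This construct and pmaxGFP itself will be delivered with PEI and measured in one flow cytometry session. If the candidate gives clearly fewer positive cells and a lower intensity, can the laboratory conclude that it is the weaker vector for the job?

The usual approach is to transfect the plasmids side by side and prefer the one with the higher readings. This misleads when they encode different reporters: in transiently transfected mammalian cells, TurboGFP gives lower brightness and percent positive than the GFP of pmaxGFP, even from an equally good backbone. Here, however, the candidate carries the pmaxGFP insert itself. Both plasmids make the same protein, with the same stability and the same fit to the detector, so the ordinary comparison is valid.

1. Seed the cells in six-well dishes so that they are 50 to 80% confluent at transfection. Assign wells to the candidate, pmaxGFP and a nonfluorescent plasmid.

2. For each well, combine 2 μg DNA with 2 to 5 μg PEI in 250 μl serum-free DMEM, using the same amount of PEI throughout.

3. Leave the mixtures at room temperature for 15 minutes to form complexes.

4. Remove the culture medium, add the complexes dropwise, and follow with 2 ml complete medium.

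5. Harvest at 48 hours and gate on intact cells. Place the fluorescence threshold using the cells given the nonfluorescent plasmid.

6. Record the percentage above the threshold and the mean intensity of those cells for each vector.

The results can be read at face value. A clear deficit in both measurements reflects a real difference in how the vectors perform under these conditions. Such a result is unsurprising for this candidate, since CMV with a chimeric intron gives roughly double the brightness and percent positive of a vector driven by human EF1A.

Given the lower readings supposed here, the laboratory should conclude that the candidate is weaker and use the kit backbone for its two-day overexpression work.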